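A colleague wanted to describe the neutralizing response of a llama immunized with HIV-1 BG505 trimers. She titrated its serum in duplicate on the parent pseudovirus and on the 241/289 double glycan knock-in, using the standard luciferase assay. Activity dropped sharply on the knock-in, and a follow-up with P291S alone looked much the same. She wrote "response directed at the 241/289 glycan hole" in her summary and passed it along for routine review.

The titrations are useful, but the conclusion goes beyond them. Both variants contain P291S, which can defeat antibodies against the adjoining C3/V4 epitope. Their agreement therefore offers no independent confirmation. Until more is known, the summary should say "P291S-sensitive, epitope unresolved."

The most valuable addition is S241N on its own, tested beside C3/V4 mutants. I would run one experiment containing the parent, S241N, P291S, T465N, individual removals of glycans 339, 363 and 392, and alterations at 357–360 and 396. A known hole antibody should remain active on most of the C3/V4 set, and a broadly neutralizing antibody will show whether any variant is simply harder to neutralize.

For each variant, she should take its ID50 as a percentage of the parent's. Less than 50% counts as reduced, although duplicates nearly twofold apart call for a lower bar.

Her original claim gains support if S241N reduces activity and the C3/V4 set largely does not. She would still need a footprint, as certain fusion-peptide antibodies are blocked by that glycan too.

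If activity drops at 357–360 or 396, she can claim a C3-region response. Accompanying reliance on glycans 339/392, with S241N unaffected, would point to C3/V4 of the guinea pig type. C3/465 would call for T465N loss with the 241 and 289 knock-ins largely tolerated, so it fits her dominant activity poorly. T465N has not been shown to discriminate between these two sites in any case. Drops on both S241N and the C3/V4 set should be scored separately as a possible mixture.

These patterns come from sparse evidence in other species. She can check glycan dependence with separate mutants of the site's asparagine and its serine or threonine, expecting escape from both. For isolated antibodies, she should compare negative-stain reconstructions with reference complexes. Competition, run both ways, is only supporting evidence, because C3/V4 antibodies can block hole antibodies without clashing with them.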